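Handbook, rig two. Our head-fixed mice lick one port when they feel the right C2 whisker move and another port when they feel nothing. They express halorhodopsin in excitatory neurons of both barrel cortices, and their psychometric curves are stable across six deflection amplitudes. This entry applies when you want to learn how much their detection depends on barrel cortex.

The usual control, ipsilateral silencing, is not neutral. It can push mice toward "yes" while contralateral silencing pushes them toward "no", inflating the deficit.

1. Interleave contralateral, ipsilateral, bilateral and laser-off trials, because silencing both sides can cancel these biases.
2. Include zero-amplitude trials, and check that false alarms shift oppositely on unilateral trials but match laser-off bilaterally. Results differ between labs, so verify this here.
3. If bias cancels, report the bilateral loss of psychometric slope against laser-off, because it estimates the sensory contribution, which may be much smaller.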